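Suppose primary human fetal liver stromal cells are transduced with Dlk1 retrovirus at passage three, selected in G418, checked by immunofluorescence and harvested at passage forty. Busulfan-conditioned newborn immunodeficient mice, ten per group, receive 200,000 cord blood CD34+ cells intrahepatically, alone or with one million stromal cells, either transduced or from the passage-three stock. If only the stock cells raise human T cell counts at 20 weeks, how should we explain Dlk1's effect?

Let's write down what separates our two stromal preparations. One is at passage three. The other carries Dlk1, but has also been through retroviral integration, G418 selection and thirty-seven more passages. Any of these could account for the difference.

Could Dlk1 itself have changed the cells' identity? It does influence mesenchymal differentiation, notably by restraining adipogenesis, but it is also naturally expressed in fetal liver. It would have to remove the cells' supportive character almost entirely, and we have little reason to expect that from expression alone. Even if it did, that would be an effect of Dlk1, which a properly matched control would reveal.

Culture age is a much larger problem. At roughly one and a half to two doublings per passage, we have added about 55 to 75 doublings. That approaches or exceeds the usual lifespan of primary stromal cells, even fetal ones, and selection consumes further divisions. Their ability to support haematopoiesis commonly declines well before growth stops. By passage forty we probably have largely senescent cells or a few outgrown, possibly abnormal clones. Either could easily lose the whole benefit with no contribution from Dlk1. Immunofluorescence can confirm Dlk1 or surface markers, but it cannot show that supportive function survives.

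So we cannot assign this result to Dlk1. Early-passage stroma improved T cell reconstitution, and the likeliest reason the transduced cells failed is prolonged culture. Dlk1 could be inhibitory, neutral or even helpful underneath that loss. To find out, we should compare Dlk1 and empty-vector cells from the same donor, selected in parallel and injected at the same early passage, alongside passage-matched untransduced cells and CD34+ cells alone, checking senescence and stromal phenotype before injection.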